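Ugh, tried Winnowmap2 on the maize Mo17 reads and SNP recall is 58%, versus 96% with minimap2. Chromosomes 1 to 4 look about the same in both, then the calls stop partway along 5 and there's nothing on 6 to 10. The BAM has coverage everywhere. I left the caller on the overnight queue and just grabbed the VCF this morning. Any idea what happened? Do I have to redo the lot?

The caller almost certainly didn't finish, so you shouldn't need to remap. Chromosomes 1 to 4 plus part of 5 make up about 58% of the maize genome, which matches your recall.

Most likely it hit the overnight queue's time limit. It could also have been still running when you grabbed the VCF, or run out of memory or disk. Check the end of the log and, on Slurm, run sacct -j JOBID --format=State,Elapsed,Timelimit,MaxRSS.

If it's still running, wait. For a timeout, use a longer queue, and for a memory kill, try double the RAM. Write errors mean checking your quota and temporary directory. If it finished cleanly, compare your VCF with the server's, as you may just have an incomplete copy.

To recover, keep chromosomes 1 to 4 and call 5 to 10, plus any scaffolds, as parallel jobs with identical settings. Redo 5 from its start, then join the pieces with bcftools concat. If the partial VCF won't parse, just call all ten that way from the existing BAM.

Before benchmarking again, index the result and run bcftools index -s to confirm that every chromosome has a sensible count. Given how the first four look, I'd expect recall close to minimap2's. Compare precision and F1 too before switching aligners, since Winnowmap2 may score lower on small variants when a maize line differs this much from the reference.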